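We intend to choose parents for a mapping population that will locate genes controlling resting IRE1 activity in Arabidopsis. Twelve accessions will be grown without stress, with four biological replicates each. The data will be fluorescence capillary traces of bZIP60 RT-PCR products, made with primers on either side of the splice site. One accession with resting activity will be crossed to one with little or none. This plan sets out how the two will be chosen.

**Rationale.** Ranking accessions by raw spliced peak area could commit us to mapping an assay background. A faint peak appears at that position without any splicing, even when genomic DNA is the template, so an accession can look active when nothing is detectable. Eligibility as the active parent will therefore depend on exceeding that background.

**Controls.** Every PCR batch and capillary run will contain replicates of fresh genomic DNA matched to the samples' unspliced template input, a no-template reaction, and a tunicamycin-treated positive control. We will also include IRE1 double mutant cDNA, which controls for reverse transcription. A spliced-size peak in the no-template reaction will mean cleaning up and repeating the batch.

**Detection.** The threshold for each run will be the genomic DNA mean plus three standard deviations. Uncorrected signals below it will be entered as "not detected above background" and will not be ranked against one another.

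**Quantification.** The unspliced peak is expected to saturate, so we will use copy numbers instead of percentages. Standards of 1 to 1,000 copies of in vitro transcribed spliced RNA will be reverse transcribed and amplified like the samples, and only the linear range will be used. If the genomic DNA signal is stable, we will calculate:

Spliced copies per microgram = N × D / m − B

Here N is the interpolated copy number, D is the cDNA dilution factor, m is micrograms of input RNA, and B is the genomic DNA background on the same scale. The mutant should correct to about zero. It is not known whether excess unspliced template biases the count, so we will compare one standard with and without added unspliced RNA, after subtracting background.

**Selection.** The active parent will be the accession with the highest corrected value among those whose replicates consistently clear the threshold. Its partner will be one that is consistently lowest or undetected. If no accession clears the threshold, we will not make the cross.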